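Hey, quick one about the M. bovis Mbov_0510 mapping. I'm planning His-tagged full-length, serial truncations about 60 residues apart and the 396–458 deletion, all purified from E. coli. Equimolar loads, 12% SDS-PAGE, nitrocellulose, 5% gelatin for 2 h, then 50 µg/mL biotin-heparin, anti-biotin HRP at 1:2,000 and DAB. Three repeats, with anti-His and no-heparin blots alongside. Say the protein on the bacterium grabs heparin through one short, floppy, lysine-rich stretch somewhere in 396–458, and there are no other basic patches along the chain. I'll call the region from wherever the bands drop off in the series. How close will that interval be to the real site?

It should contain the real site and locate it to about one truncation step, so roughly 60 residues. The motif itself will occupy only a small part of that window, and this series won't tell you where within it.

The thing to weigh with a blot is that SDS unfolds the protein. That would mislead you if binding depended on lysines brought together by folding, or if unfolding exposed a buried basic patch that bound heparin artificially. Neither applies to the protein you describe. A short, floppy stretch has no fold to lose, and it will present much the same run of positive charges on nitrocellulose once the SDS has washed out. With no other basic patches, there is nothing to supply a competing site.

So the full-length protein and every truncation retaining the stretch should give a band, while those lacking it, including the 396–458 deletion, should fall to background or close to it. If a cut happens to land inside the motif, you may get a weaker band, which would put the site near that boundary. Anti-His will confirm that the negative constructs transferred, and the no-heparin blot will show that the signal depends on heparin.

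Report the interval between the endpoints of the last binding and first non-binding constructs. Its overlap with 396–458 may narrow the call further, and the lysine cluster in that sequence will be your site.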